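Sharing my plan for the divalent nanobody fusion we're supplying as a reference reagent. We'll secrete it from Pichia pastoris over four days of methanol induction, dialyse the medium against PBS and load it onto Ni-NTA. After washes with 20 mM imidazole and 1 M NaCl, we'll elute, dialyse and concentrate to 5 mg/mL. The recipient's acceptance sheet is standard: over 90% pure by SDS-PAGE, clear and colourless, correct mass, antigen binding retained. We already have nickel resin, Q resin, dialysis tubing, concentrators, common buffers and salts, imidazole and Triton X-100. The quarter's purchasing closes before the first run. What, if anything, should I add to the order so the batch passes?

Purity and binding look achievable, since Pichia secretes relatively few proteins and nanobodies generally fold well. Dialysing first should remove most small medium components that interfere with nickel binding. Linker clipping or glycosylation could alter the mass, but those depend on the sequence, and nothing here points to either.

The word that stops me is colourless. Long methanol inductions commonly leave Pichia medium yellow, green or brown, and some pigment can associate with secreted protein. Bound pigment would survive dialysis, follow the fusion through Ni-NTA and concentrate with it. A batch could look excellent on a gel and still be visibly tinted at 5 mg/mL.

Would the existing supplies deal with that? Imidazole at 20 mM removes weak nickel binders, and 1 M salt disrupts electrostatic association, but neither should release pigment held hydrophobically. Q resin may capture free anionic pigment, yet a pigment and protein complex could simply travel together. A Triton wash might help, but Triton dialyses poorly, absorbs at 280 nm and interferes with mass spectrometry, so I dislike depending on it for a reference reagent.

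What is missing is a detergent-free separation based on hydrophobicity. That offers a reasonable chance of retaining pigment, or resolving pigmented protein from clean protein, although I can't be sure of the selectivity for this fusion. I consider colour a substantial risk rather than a certain failure, and purchasing closes before anyone can find out.

I would add a small pack of phenyl hydrophobic interaction resin, plus ammonium sulfate if it isn't among the stocked salts, for a polishing step after nickel. On the first run, I'd concentrate an aliquot to 5 mg/mL and compare it with buffer against white paper. If it is tinted, I'd work out a descending salt gradient on that aliquot before committing the batch.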